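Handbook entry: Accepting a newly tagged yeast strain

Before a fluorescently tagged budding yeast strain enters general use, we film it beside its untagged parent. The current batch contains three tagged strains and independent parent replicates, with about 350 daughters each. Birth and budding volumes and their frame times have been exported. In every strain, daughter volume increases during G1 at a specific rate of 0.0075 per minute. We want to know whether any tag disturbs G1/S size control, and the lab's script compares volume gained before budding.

Volume gain misleads when strains grow at different rates, because a slower daughter adds less volume during an equally long G1. Here all strains share one rate. In ln(V_exit/V_birth) = μT, the growth rate μ is therefore a common factor, and a difference in gain reflects a difference in the duration T. Run the script as usual.

1. **Select daughters born at least 100 minutes before the recording ends.** Cells born later are counted only if they bud quickly, which biases the sample toward small gains.

2. **Compute ln(V_exit/V_birth) for each cell.** Use the same segmentation settings and budding criterion throughout, so that measurement differences do not pass for effects of the tag.

3. **Define a shared range of birth sizes.** Take the central 80% for the tagged strain and for the parent, and split their overlap into ten bins of equal width. Small newborns normally grow proportionally more before budding, so only similar cells should be compared.

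4. **Average the differences in median gain.** Take tagged minus parent within each bin, then the mean across bins. A negative value indicates early exit from G1, and a positive value indicates a delay. At this growth rate, a difference of 0.075 corresponds to ten minutes.

5. **Assess the evidence.** Apply a rank-sum test within each bin and combine the P values with Fisher's method, which gives one result per strain. Begin with a threshold of 0.001.

6. **Put the parent replicates through the same calculation.** Their scatter shows how large a difference can arise without any tag, and sets the smallest effect worth acting on.

7. **Record the decision.** Accept strains that fall within that scatter, noting it as the limit of detection. Refilm any that exceed both thresholds, using at least 300 daughters. A reproducible shift means that the tagged strain has altered timing, although budding alone cannot distinguish commitment from bud emergence.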